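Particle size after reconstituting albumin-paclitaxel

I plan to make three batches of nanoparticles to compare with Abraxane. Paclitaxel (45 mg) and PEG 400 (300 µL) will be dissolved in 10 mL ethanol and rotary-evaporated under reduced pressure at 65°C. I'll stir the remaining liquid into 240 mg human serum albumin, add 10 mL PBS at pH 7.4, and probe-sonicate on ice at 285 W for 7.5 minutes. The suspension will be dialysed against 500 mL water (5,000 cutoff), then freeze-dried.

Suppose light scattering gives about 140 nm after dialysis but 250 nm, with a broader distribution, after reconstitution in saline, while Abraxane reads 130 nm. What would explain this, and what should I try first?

The particles are acceptable after dialysis, so the growth arises during freezing, drying or reconstitution. Going from 140 to 250 nm corresponds to roughly six times the volume, and because scattering favours large objects, a minority of clusters could produce both the shift and the broadening.

Residual ethanol could promote drug recrystallization, but would probably need to be present at percent levels. Even if 100 µL survived evaporation, it would be about 1% in PBS and 0.02% after the roughly fiftyfold dialysis dilution, before drying removed more. It is not a credible cause.

The same dialysis reduces roughly 340 mg of PEG 400 to about 7 mg at equilibrium, and 100 mg of buffer salts to about 2 mg. The particles therefore freeze with little protection besides albumin, while ice concentrates them roughly tenfold or more. Abraxane manages without sugar, but has about nine parts albumin per part drug, against 5.3 here. Less protein is available to separate the particles, making sticking during freezing and drying plausible.

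Saline could also encourage clustering by screening charge. However, these particles were formed in PBS of similar ionic strength, so salt alone is a weaker explanation.

The likeliest cause is aggregation during freeze-drying without enough protectant. The first thing to try is adding trehalose or sucrose after dialysis, at about 5% w/v (500 mg per 10 mL), alongside an unprotected portion of the same batch. Primary drying should keep the product below roughly −32°C to avoid collapse, and reconstitution should use slow wetting and gentle swirling. An undried aliquot diluted in saline and another simply frozen and thawed would locate the damaging step. If sugar does not bring the size back near 140 nm, the next change is to raise albumin to about 400 mg.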